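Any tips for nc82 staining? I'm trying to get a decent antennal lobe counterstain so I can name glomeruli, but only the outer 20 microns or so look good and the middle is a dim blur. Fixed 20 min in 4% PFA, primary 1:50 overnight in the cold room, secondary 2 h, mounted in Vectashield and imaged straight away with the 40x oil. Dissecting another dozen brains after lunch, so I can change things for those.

Your antibodies most likely aren't reaching the middle. nc82 penetrates slowly, and one night in primary with two hours in secondary often stains just a shell. For this afternoon's brains, I'd do the following.

- Strip off the tracheae and air sacs, especially around the antennal lobes, since they scatter light and make brains float.

- Keep the 20 minute fix at room temperature, then wash three times for 20 minutes in PBS with 0.5% Triton X-100. Keep the Triton in the block and both antibodies.

- Block for an hour in 5% normal goat serum.

- Give nc82 two to three days at 1:30, rocking at 4°C. Add 0.02% azide to prevent growth.

- Give the secondary two days at 4°C, at about 1:250. Alexa 568 or 647 usually holds up better at depth than 488. Wash at least four times for 30 minutes after each antibody.

- Leave the brains in Vectashield overnight before mounting. Imaging immediately leaves a watery core that blurs the image.

- Mount with the antennal lobes facing up under a #1.5 coverslip, using spacers about 170 to 200 µm thick so the glomeruli keep their shapes.

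Before lunch, put your old slide back on the scope if it's free. If the middle has improved after sitting in Vectashield, incomplete equilibration was part of the problem. Any native GFP is also a useful check, because crisp deep GFP with dim nc82 points to penetration, whereas blur in both points to optics.

Some fading will remain because Vectashield has a lower refractive index than oil. Ramp the laser power with depth and take 1 µm steps, or use a glycerol or silicone objective if one is available. If the deep glomeruli are still indistinct, postfix, dehydrate through ethanol, clear in xylene and mount in DPX. That matches the oil well, but kills native GFP, so you'd need to include anti-GFP in the staining.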